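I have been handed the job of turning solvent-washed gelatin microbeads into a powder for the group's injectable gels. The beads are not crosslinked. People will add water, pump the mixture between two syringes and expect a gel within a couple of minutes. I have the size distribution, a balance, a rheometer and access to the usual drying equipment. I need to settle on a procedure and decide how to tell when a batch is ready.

My first instinct is room-temperature high vacuum until the weight stops falling. But what does this powder have to do? It must hydrate early enough for shear to stick the beads together. High vacuum slows wetting, so I could get a perfectly dry batch that gels poorly, and my balance would never tell me.

I will use air instead: a thin layer, good ventilation, atmospheric pressure, 25 °C and about 25% relative humidity for 24 hours. When the weight is steady, I will cap it and resist finishing it on the pump.

For release, I want a 20 µL water drop gone in about a second. Then I will mix 400 mg with 1.6 mL of water, excluding air, for 100 cycles at one per second and measure the modulus straight away.

Anything already vacuum-dried gets a label saying to leave it in water for an hour before mixing, since the lost stiffness is recoverable. I don't know whether desiccant storage is harmless, so I will check droplet uptake and rested versus immediate mixing before adopting it.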